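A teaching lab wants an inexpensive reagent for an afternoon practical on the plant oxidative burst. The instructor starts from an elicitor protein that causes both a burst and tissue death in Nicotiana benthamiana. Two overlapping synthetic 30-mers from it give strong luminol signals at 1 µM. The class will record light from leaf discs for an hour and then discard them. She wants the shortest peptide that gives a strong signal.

1. Most people would first trim the shared overlap using more synthetic peptides. When does that mislead?

It can mislead when mapping cell death, because a nonlethal free peptide may kill once fused to a carrier protein.

2. Does that concern apply here?

No. The class measures only the burst, which these free peptides already trigger.

3. How should she proceed?

She should test synthetic truncations at 1 µM, retest negatives at 10 µM and compare half-maximal concentrations. She can then choose the shortest potent peptide, labeling it a minimum for the burst.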